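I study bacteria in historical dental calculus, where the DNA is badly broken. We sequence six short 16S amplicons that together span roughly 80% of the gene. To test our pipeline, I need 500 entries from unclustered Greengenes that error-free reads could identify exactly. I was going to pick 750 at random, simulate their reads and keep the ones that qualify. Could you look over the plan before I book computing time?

Your 750 picks will probably yield only about 300 usable entries. Unclustered Greengenes is packed with close relatives, and a single relative differing only in unsequenced positions makes an entry indistinguishable. A panel like yours identifies roughly 40% of entries uniquely, compared with about 20% for V4.

That rate depends on the primers and reference, so count your own. Collapse duplicates, expand entries with up to three ambiguous bases, and discard those with more. Run in silico PCR on the entire database, allowing about two mismatches per primer. Keep only the bases you will read, without primers. Group entries that agree in all six regions, treating failure to amplify as its own state. The fraction that amplify and stand alone is p.

For a 99% chance of success, draw the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 500. At p = 0.39, that is about 1,390. If you must book before counting, a cautious 0.35 gives about 1,555. Judge each pick against the whole database, because its lookalikes will seldom be among your other picks.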